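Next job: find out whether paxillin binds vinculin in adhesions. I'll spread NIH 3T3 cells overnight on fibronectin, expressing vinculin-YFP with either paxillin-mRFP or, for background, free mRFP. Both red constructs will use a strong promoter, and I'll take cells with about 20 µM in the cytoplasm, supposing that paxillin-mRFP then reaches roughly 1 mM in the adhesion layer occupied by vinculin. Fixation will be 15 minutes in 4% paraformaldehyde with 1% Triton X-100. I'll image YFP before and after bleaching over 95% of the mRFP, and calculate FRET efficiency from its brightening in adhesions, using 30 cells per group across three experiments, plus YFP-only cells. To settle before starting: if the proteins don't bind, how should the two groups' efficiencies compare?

Acceptor bleaching reports how much mRFP lies within several nanometres of each YFP, whatever brought it there. Free mRFP is therefore a fair background only if it reaches a similar concentration around vinculin. Here it won't, because paxillin is recruited to adhesions through its LIM domains without needing vinculin, while free mRFP is not enriched.

Could chance proximity be large enough to matter? The Förster radius for this pair is roughly 5 nm, and a sphere of that radius holds about 520 nm³. At 1 mM there are about 0.0006 molecules per nm³, giving about 0.3 acceptors within that sphere around each donor, with others just outside also contributing. Allowing for the bulk of the proteins and incomplete mRFP maturation, I would roughly estimate 10–30% efficiency from crowding alone, which is as large as many real binding signals.

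At 20 µM, free mRFP is fifty times more dilute and should give under about 1%. Including Triton during fixation will probably extract some of it, lowering that background further. The YFP-only cells will reveal imaging and bleaching artefacts, but cannot account for crowding, and more cells will only make the misleading difference more statistically convincing.

A useful control needs to occupy the same adhesion layer at the same density, such as a paxillin-mRFP mutant defective in vinculin binding whose targeting is verified. I should also lower expression and compare efficiency against local acceptor intensity. Chance FRET falls towards zero roughly in proportion to acceptor density, so binding would be supported by an excess over the mutant at matched intensity.

Even if the proteins don't bind, the paxillin-mRFP group should show clearly higher efficiency, roughly 10–30% against nearly zero for free mRFP. The comparison as planned cannot establish binding.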